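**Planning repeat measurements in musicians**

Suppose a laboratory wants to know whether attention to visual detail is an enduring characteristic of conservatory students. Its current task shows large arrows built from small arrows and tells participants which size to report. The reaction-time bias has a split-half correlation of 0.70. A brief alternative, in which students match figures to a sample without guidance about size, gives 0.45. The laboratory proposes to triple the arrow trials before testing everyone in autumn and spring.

The extra testing time is better spent on matching. Agreement between occasions follows approximately

retest r = stability × √(reliability₁ × reliability₂),

where stability is the correlation between error-free scores, and each occasion's reliability is 2h/(1+h) for split-half correlation h.

More trials raise reliability but leave stability untouched. When the level is dictated, stability is only about 0.3-0.5, probably because the score absorbs the person's state that day. Taking 0.4, the present arrow task should retest near 0.33, and an infinitely long version would reach only 0.4.

Bias expressed without direction appears much more durable, with retest around 0.6-0.7 even when scored by speed. The modest 0.45 does not exclude this, since an estimate from a handful of trials remains imprecise after correction.

The matching forecast rests on little evidence and may vary with design or interval. Check it by giving about 32 single-match trials, mixed with 32 free-choice trials, on two occasions. Resample participants to obtain intervals for both kinds of correlation, and solve the equation for stability before committing to the main study.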